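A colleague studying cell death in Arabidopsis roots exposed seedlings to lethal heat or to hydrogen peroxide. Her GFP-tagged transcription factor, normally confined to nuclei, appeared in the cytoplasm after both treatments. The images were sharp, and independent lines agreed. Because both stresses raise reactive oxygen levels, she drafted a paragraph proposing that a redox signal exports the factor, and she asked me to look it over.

The images show where the factor went, but a dying nucleus that lets many proteins escape would give the same picture in every line. Heat might also release it nonspecifically while peroxide releases it selectively. Blocking the shift with an antioxidant would not decide the matter, since keeping cells alive could prevent leakage too.

She should put the same tag on a paralog of similar size that also rests in the nucleus. If the paralog is likely to share the redox regulation, an unrelated soluble nuclear protein is better. A histone marker will not do, because it can stay behind in leaky nuclei.

She should then image both proteins under each stress, in the same root zone and at matching times before cells rupture. For each protein, she should divide background-subtracted cytoplasmic signal by cytoplasmic plus nuclear signal, judge changes against variation among untreated seedlings, and confirm by fractionating the endogenous proteins.

Where only her factor moves, she can report selectivity relative to that comparator and begin testing pathways. Where both move, release is not specific to her factor. For now, her paragraph should say that specificity is untested.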